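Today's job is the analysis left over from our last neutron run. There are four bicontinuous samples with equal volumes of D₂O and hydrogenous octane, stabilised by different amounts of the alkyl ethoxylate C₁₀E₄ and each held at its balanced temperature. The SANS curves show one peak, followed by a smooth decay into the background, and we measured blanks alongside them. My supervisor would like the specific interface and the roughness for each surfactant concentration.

In bulk contrast, the high-q tail comes from the change in scattering length density between water and oil, so its amplitude measures area provided that this change is a single blurred step. That assumption becomes doubtful with bulky hydrogenous sugar headgroups, which probably add a third level and can make the fitted roughness too small and the area too large. My surfactant is C₁₀E₄, an ethoxylate, and there is no sugar in these samples. The ordinary diffuse-interface Porod analysis is the right choice.

First, I'll fit each peak with the Teubner–Strey model to get the period d and correlation length ξ. I'll look at the transmissions too, since strong multiple scattering can lower ξ.

Second, I'll use the blanks to constrain the incoherent background, subtract it, and fit the tail to I = Kq⁻⁴exp(−q²t²). The usual plot of q⁴exp(q²t²)I against q will show me the flat region beyond the peak and confirm my fitting range. I expect t to be a few ångströms.

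Third, I'll integrate Q = ∫q²I dq, using the same extrapolations and the same treatment of diffuseness for all four curves. Changing that treatment between samples would shift their areas against one another.

Fourth, I'll calculate S/V = πφ(1−φ)K/Q. Here φ is the oil fraction of the oil-plus-water volume, which is 0.5, so the expression becomes πK/(4Q).

Finally, I'll check my arithmetic against the domain size. For a bicontinuous structure, (d/2)(S/V)/[φ(1−φ)] should be around 6–7. Across the series, a logarithmic plot of d against S/V should have a slope near −1, because more surfactant makes more interface and smaller domains.

With clean plateaus, I can report S/V and t as the specific interface and roughness, with their normal uncertainties, next to d and ξ. Nothing about these samples calls for a more elaborate interface model or further beam time.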